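Someone simulating a neural network would naturally expect scrambled connection strengths to reveal what learned wiring is worth. Scrambling, however, can also deprive busy neurons of inhibition, probably unsettling the network, so the drop in performance exaggerates the wiring's value.

Likewise, mutating a bacterial small RNA can break its pairing at two sites on a messenger. A researcher who repairs just the expected site may see no rescue and wrongly reject pairing. Each intervention does more than its user has counted.

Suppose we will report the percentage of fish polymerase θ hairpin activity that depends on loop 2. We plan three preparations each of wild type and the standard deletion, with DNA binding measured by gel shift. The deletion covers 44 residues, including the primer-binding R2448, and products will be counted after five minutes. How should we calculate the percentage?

Match the parts first.

| | Network | Small RNA | Polymerase |
|---|---|---|---|
| Change | Scrambling | Mutation | Deletion |
| Intended loss | Learned wiring | One pairing | Loop body |
| Extra loss | Local balance | Second pairing | Primer contact |

Dividing the lost activity by wild-type activity would assign nearly everything to the loop. As with the network, that overstates the case. The RNA errs towards a false negative and needs joint repair, while here the parts must be tested separately.

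The standard deletion fails on a short hairpin because it removes the hinge arginine. Returning that residue alone restores roughly normal activity. Gel shifts won't warn you, since the defective enzyme still binds DNA normally.

Before calculating anything:

- Build an interior deletion and an R2448 add-back.
- Replace R2448 with alanine in intact enzyme, which should expose the contact's own contribution.
- Titrate all proteins a thousandfold, finding the amounts that give equal conversion.
- Base the percentage on the deletions that retain R2448, and report it for this substrate only.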